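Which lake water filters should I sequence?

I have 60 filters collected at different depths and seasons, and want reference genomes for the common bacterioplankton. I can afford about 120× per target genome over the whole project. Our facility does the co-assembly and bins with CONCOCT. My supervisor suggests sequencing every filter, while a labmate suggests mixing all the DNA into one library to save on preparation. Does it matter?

It can matter a good deal. Start with 10–20 filters that differ as much as possible, such as surface and bottom water in each season, at 6–12× apiece. Barcode them individually and ask for one coverage column per filter after co-assembly.

A single mixed library removes the abundance differences that help tell genomes apart. Sequencing all 60 preserves them, but at 2× each, many contigs have nearly zero coverage. There, sampling noise and added pseudocounts warp the log profiles that CONCOCT clusters.

Leaving filters out could lose a short-lived bloom. If that would bother you, sequence all 60 and request raw counts per contig and filter. Bin those with a multinomial mixture such as MetaGen, which models sparse counts directly and generally improves with more samples.

The range above is not a proven optimum, and findings differ among groups. Test it by dividing 120× of simulated lake reads among 5, 10, 20, 40 and 80 samples, then comparing your binner's precision, recall and adjusted Rand index.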